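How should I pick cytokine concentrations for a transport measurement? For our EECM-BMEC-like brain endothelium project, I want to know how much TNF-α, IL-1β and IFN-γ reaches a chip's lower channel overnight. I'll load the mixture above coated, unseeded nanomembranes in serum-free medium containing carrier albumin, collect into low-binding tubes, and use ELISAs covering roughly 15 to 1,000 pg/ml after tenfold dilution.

Best answer: People usually worry about protein sticking to the tubes, which your albumin and plasticware already address. What caught my eye was prolonged exposure to a potent mixture. Whenever a measurement relies on a living barrier, the test substance can damage that barrier and exaggerate its own passage. Serum-free EECM-BMEC-like layers are a severe case: most are disrupted overnight at 25 pg/ml each, and cells disappear at 50 to 100. Work on them starts near 1 pg/ml, with coverage verified as the dose rises.

However, that requires cells, and your membranes are unseeded. With nothing alive to injure, choose the concentration to suit the assay. Load an ordinary 5 ng/ml of each cytokine, sample both chambers the next morning, and dilute as planned.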